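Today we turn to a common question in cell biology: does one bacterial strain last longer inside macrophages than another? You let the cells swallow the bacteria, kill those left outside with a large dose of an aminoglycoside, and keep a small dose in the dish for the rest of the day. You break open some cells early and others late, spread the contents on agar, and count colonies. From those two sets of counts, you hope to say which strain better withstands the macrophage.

A colony count reflects any antibiotic that got into the macrophage as well as the macrophage's own defences. And aminoglycosides do get in, carried by pinocytosis. Over seven hours, a concentration that barely kills in medium can reduce the intracellular population. The more sensitive strain loses more, so two equally good survivors can look quite different.

Your default, then, is a brief kill followed by no drug at all.

Beforehand, time the killing of each strain in culture medium, and find the smallest dose that leaves no survivors within one to two hours. For fairly resistant organisms, that might be 500 micrograms of kanamycin per millilitre. On the day, allow an hour of infection at about one bacterium per cell, wash three times, and kill for two hours. Then get the drug out. In a 24-well plate, that means three washes, each with one millilitre of warm, drug-free medium. Lyse and plate the baseline wells. The others get 500 microlitres of warm complete medium, free even of penicillin and streptomycin. Around hour ten, examine the monolayer, wash, lyse and plate. Uptake is the baseline count as a percentage of the inoculum, and survival is the final count over the baseline.

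Won't stragglers grow outside? They might. With a half-hour doubling time, one becomes about sixteen thousand in seven hours. So you plate the supernatant after washing, at intervals, and before the last lysis, and check that its total is small beside the lysate's. If it isn't, kill and wash more effectively, refresh the medium, or shorten the experiment.

If you truly must keep some drug, use the minimum that works and run wells without it too. Nobody has established a safe dose, and we know less about bacteria confined to phagosomes. Be suspicious of any difference that needs the antibiotic and tracks sensitivity to it.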